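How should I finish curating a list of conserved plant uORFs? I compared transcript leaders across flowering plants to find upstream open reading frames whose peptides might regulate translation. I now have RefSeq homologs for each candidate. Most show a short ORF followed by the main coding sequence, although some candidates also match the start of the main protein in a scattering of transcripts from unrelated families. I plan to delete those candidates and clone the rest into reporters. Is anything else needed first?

The telling detail is that most homologs keep the ORFs separate. Genes with real regulatory uORFs can also produce fused splice variants, reaching about a quarter of homologous transcripts, even across distant lineages. Your deletion rule would lose them, so measure how common fusion is.

Search RefSeq transcripts with each uORF using tBLASTx, allowing E-values up to 2000. Keep hits that also match the main ORF at E below 0.1, in frame within the transcript's largest ORF. Call a hit fused if its uORF match lies inside that largest ORF in any frame, and separate otherwise. With at least ten transcripts, calculate fused / (fused + separate). Set aside ratios of 0.3 or more, a cutoff that spares known plant regulators.

Then require the same peptide region in at least three orders, with median pairwise Ka/Ks below 0.5 using one sequence per order, and inspect protein and splice annotations. Flag widespread fusions just under 0.3 as unresolved and keep those candidates on your cloning list. Protein fragments can score there too, and the cutoff has no measured error rate.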